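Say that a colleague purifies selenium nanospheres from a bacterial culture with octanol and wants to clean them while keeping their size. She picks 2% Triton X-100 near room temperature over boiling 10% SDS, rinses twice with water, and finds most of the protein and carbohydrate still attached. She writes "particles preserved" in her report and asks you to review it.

Judging a wash by how much cap survives is common, but it overlooks clumping. Triton takes off less than boiling SDS and can still aggregate particles more. Switching blindly is no answer, since labs disagree about SDS for unexplained reasons: the same strain's particles may hold their diameter or enlarge progressively as cap comes off. She should compare untreated particles with identically handled water, Triton and SDS portions, measuring diameter, polydispersity and zeta potential separately from cap composition, and confirming clusters by electron microscopy. Ask for those measurements before approving "preserved."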